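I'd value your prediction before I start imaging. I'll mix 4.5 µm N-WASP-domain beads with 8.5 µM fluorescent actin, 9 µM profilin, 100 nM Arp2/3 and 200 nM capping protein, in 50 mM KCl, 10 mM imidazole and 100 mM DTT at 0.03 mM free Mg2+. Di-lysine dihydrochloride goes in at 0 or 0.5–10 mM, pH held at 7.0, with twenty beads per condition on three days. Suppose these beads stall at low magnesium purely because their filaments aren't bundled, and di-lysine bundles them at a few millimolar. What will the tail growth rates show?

Given your premise, di-lysine should supply what the beads are missing, provided that it doesn't disable something else at the concentrations needed for bundling.

One possibility is the added salt. At pH 7, di-lysine carries a net charge approaching +2, so 10 mM adds roughly 30 mM of ionic strength, somewhat more with neutralisation. That could weaken electrostatic bundling or alter N-WASP and Arp2/3 interactions. At a few millimolar, however, the increase is only around 10 mM on top of 50 mM KCl and the buffer. Cancelling the rescue would require unusual salt sensitivity, so I would expect at most some flattening or a modest decline at the top of the range.

Another is that di-lysine cannot replace magnesium at actin's nucleotide site. It doesn't need to, though: that site binds magnesium very tightly, so 0.03 mM free should suffice with calcium kept low, and your premise already excludes defective polymerisation as the cause of stalling. Bundling depends on much weaker, less specific charge screening, which an organic cation can provide. Nor is a small peptide likely to shut down capping or branching at these doses, and the profilin-buffered actin pool should sustain growth during early imaging.

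I therefore expect a concentration-dependent rescue. Without di-lysine, the beads should acquire actin but show little or no sustained tail growth. At 0.5–1 mM, they will probably remain stalled or move slowly, and rates should rise clearly over the few-millimolar range where bundles appear, then tend to level off towards 10 mM. Near the threshold, you may see a mixture of stalled and moving beads, so record the moving fraction as well as the rates, at matched times after mixing. The premise doesn't fix the maximum speed, so it need not equal that obtained with ample magnesium.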